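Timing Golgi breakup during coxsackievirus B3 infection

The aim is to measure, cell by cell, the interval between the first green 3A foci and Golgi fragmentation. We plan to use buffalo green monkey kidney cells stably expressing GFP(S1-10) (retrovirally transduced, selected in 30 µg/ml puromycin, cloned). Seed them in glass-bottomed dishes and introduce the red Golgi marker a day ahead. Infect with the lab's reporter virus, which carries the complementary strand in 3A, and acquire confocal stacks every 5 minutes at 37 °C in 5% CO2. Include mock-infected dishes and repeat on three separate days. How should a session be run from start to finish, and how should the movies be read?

Image each cell from before green appears until its Golgi has dispersed, and subtract the time of the first persistent foci from the time fragmentation begins.

Start with subconfluent cells expressing modest amounts of the red marker. Adsorb virus for about 30 minutes at a multiplicity of roughly 5 to 10, wash, add warm imaging medium and let the dish settle on the stage. Choose fields with intact Golgi ribbons. Collect sequential two-colour stacks every 5 minutes from about 1.5 to 8 hours after infection, using autofocus and low laser power. Treat mock dishes identically.

Define green onset as foci above the mock background for three consecutive frames, dated to the first. Define fragmentation as a sustained rise in red object number with shrinkage of the largest object, scored with the green channel hidden. Exclude dividing cells, whose Golgi disperses naturally, and record cells that detach or never fragment as censored. Report the interval distribution and each day's median.

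Split GFP needs time to assemble and mature, so green foci trail the arrival of 3A. That does not spoil this measurement, because the stated starting point is visible foci. It simply means that a zero or negative interval would not show that breakup precedes 3A production. Pairing events within each cell removes variation in when infection starts, mock dishes reveal light-induced fragmentation, and the frame spacing limits each interval's precision to roughly 5 to 10 minutes.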